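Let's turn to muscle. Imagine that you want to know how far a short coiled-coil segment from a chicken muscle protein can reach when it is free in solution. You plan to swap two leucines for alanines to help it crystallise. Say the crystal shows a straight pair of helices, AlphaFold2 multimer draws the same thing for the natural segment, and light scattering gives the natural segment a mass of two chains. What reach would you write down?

I wouldn't write a number yet, because nothing there measures the natural segment's length. Fold a rod in half and it weighs just what it did before.

In the helical core of human TEX12, this very combination of evidence overstates the wild-type dimer's length by as much as a factor of two. The real particle is short and four helices thick, probably because each chain doubles back. We can't assume our chicken segment behaves that way, but if it does, your reach would be badly inflated.

So first, ask whose sequence you're looking at. We have two, and we weigh both, using size-exclusion chromatography with multi-angle light scattering at around 1 and 10 mg/ml. If their chain counts disagree at either concentration, don't carry the mutant's fold across. If they agree, you still need the shape.

Now comes the part to remember. Put the natural segment through a size-exclusion column feeding a small-angle X-ray scattering instrument. A Superdex 200 Increase 10/300 at 0.5 ml/min works, loaded above 5 mg/ml. You need one dominant species, and a dimer that tends to come apart may require about 30 mg/ml, if it stays soluble.

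Then extract two numbers. The distribution of distances within the particle, P(r), falls to zero at the maximum dimension, and that's your length. For thickness, plot ln[qI(q)] against q², where I is intensity and q is the magnitude of the scattering vector. The straight portion has slope −Rc²/2, giving you the cross-sectional radius, Rc. Our rule of thumb is 8–9 Å for two helices and 10–14 Å for four.

Is it short and thick? Then fit folded-back models, perhaps by halving an antiparallel tetramer model, if you have one, and linking adjacent helices with five-residue loops. Do length, radius and the whole curve match the straight pair? Then keep it. Either way, write down the length you measured.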